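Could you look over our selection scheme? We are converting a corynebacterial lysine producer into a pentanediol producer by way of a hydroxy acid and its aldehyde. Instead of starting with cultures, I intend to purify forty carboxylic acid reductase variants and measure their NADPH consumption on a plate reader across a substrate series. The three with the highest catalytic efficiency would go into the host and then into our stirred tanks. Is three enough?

Three could be enough, but taking them all from the top may exclude your best producer. In Corynebacterium glutamicum making 1,5-pentanediol, MAP1040 M296E is about tenfold less efficient than its parent and still delivers roughly 1.5 times the batch titer. My money is on less toxic aldehyde piling up, although a lighter demand for ATP and NADPH could also explain it. Your plate reader would rank such an enzyme near the bottom.

Use kcat/Km to sort the variants into fast, middling and slow groups. Put a few slow ones into the host, and find one whose flask titer is indistinguishable from wild type, even if it leaves acid.

Ferment that strain, the wild-type enzyme strain and a weaker-promoter version of wild type in duplicate batches. Sample throughout for diol, acid, cell density and aldehyde, trapping the aldehyde chemically.

Should both low-activity strains come out ahead, my first try would be one candidate from each group, followed by fed-batch confirmation. Should neither, go with speed and look at the downstream reductase. Book those six batches before choosing your three.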